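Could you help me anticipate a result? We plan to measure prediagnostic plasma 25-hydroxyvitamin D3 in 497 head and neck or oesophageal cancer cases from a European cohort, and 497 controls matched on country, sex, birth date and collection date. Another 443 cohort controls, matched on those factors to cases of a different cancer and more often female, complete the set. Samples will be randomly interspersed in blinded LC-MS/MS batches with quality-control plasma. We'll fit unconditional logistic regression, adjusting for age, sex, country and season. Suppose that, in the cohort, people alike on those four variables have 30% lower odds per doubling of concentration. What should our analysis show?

You should see an odds ratio of about 0.70 per doubling of 25-hydroxyvitamin D3, give or take sampling error. If log2 concentration has a standard deviation of roughly 0.55 after adjustment, an estimate of 0.70 would have a 95% confidence interval of roughly 0.57 to 0.85, so you are likely to detect the association.

Could the 443 borrowed controls distort this? They would have to differ in vitamin D from the other controls after allowing for your covariates. They come from the same cohort and were selected on country, sex, age and collection date, which your model essentially covers. Their excess of women is therefore handled by the adjustment for sex. Breaking the pairs is reasonable for the same reason, since these are broad matching factors that can be modelled directly. Random, blinded batching also spreads assay drift across cases and both control sets.

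Pooling all 940 controls should thus estimate the same association as the matched pairs alone, with a somewhat narrower interval.

To fit it, enter log2 concentration as a continuous term and exponentiate its coefficient, which should be near −0.36.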